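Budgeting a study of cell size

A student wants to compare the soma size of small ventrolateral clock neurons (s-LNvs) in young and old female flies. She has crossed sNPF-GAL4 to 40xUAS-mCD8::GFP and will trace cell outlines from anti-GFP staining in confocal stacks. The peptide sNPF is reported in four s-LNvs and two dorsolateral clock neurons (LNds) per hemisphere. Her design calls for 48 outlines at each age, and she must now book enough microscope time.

The peptide map suggests six brains per age, but this driver rarely labels these neurons detectably, even with this strong, antibody-stained reporter. Expect about zero s-LNvs and LNds per hemisphere in females, and under 0.5 of each in males. Because that guidance rests on limited evidence from one line, she should pilot her stock before booking, scoring GFP in cells identified by PDF and Timeless staining. Each age needs 48/(2rf) brains, where r is positive s-LNvs per hemisphere and f is the countable fraction of hemispheres. If r approaches zero, she should switch to PDF-GAL4.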